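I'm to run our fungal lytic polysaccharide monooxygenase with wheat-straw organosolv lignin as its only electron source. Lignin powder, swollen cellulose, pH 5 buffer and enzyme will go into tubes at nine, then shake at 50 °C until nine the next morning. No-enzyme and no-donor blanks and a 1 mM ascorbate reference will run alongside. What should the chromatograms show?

Peaks from lignin itself won't fool me, because the no-enzyme blank will reveal them. A whole day of agitation does give me pause, as samples can drift from their starting state: platelets in citrated blood clump on a mixer and get undercounted.

The corresponding trouble here involves a wait before the enzyme arrives. Lignin and cellulose kept warm in buffer for a day can then yield less, with nothing removed. That is unexplained and not found everywhere, so I'd test such a hold against fresh mixing if I had one. But my enzyme is there from first wetting. These 24 hours are the reaction itself.

I expect oxidized sugars above both blanks, with ascorbate giving more product and a few peaks of its own. I'll combine fresh lignin, cellulose and enzyme at nine, and run it as written.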